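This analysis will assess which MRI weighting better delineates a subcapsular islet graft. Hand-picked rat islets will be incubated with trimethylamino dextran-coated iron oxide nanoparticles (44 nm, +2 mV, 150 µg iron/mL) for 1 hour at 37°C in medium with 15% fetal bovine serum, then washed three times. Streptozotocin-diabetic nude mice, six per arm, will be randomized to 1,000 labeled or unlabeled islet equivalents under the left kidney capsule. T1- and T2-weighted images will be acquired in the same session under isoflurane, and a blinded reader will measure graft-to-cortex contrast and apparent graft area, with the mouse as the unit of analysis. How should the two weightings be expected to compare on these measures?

The particles are cationic, which aids uptake but raises the question of whether labeling could injure the islets. Charge-related membrane damage is mainly associated with strongly positive surfaces and prolonged exposure. At +2 mV these dextran-coated particles are nearly neutral, and exposure lasts only one hour in 15% serum before washing. Substantial loss of viability or insulin secretion is therefore unlikely. Both weightings also image the same graft in the same session, so a modest functional effect would be shared and would not change their ranking. The comparison can be read directly.

T2-weighted images are expected to delineate the labeled graft better. Iron oxide clustered within cells creates local field gradients that strongly accelerate transverse relaxation, while confinement in endosomes limits its T1 effect. The graft should appear as a dark band or patch beneath the capsule, against renal cortex that is relatively bright on T2 weighting. On T1-weighted images it should also tend to look dark, because some transverse decay occurs even at short echo times, but with weaker contrast. Unlabeled grafts should show no comparable signal void and be harder to distinguish from adjacent tissue.

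Apparent area should also be larger on T2-weighted images, because the field disturbance extends beyond the labeled cells and more edge pixels become visibly dark. This blooming means that the larger area will not be read as greater islet mass or a more accurate boundary.

For each mouse, we will calculate the T2-minus-T1 difference in absolute graft-to-cortex contrast and in area, and report paired estimates with confidence intervals. Comparing these differences between arms will identify the contribution of the iron. Grafts that cannot be seen will be recorded as undetected. Stronger T2 contrast in the labeled arm will support choosing T2 weighting to locate and outline the graft, with its area treated as an overestimate of true size.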